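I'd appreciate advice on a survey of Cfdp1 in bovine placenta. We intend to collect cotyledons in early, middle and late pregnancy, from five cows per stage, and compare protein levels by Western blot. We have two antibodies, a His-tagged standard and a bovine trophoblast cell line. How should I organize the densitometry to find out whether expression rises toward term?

Establish the band first, or your time course may describe another protein. Two antibodies can agree near the standard, around 50 kDa, on what is probably an off-target signal. The better candidate is around 45 kDa, but with just one mouse knockdown line and unquantified blots behind it, you should confirm it in cattle.

Knock down Cfdp1 in your trophoblasts and verify the RNA depletion. Blot equal control and knockdown loads with antibodies against unrelated regions, checking total protein staining. Then run these lysates beside the placentas, and quantify only the band that weakens with every antibody.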